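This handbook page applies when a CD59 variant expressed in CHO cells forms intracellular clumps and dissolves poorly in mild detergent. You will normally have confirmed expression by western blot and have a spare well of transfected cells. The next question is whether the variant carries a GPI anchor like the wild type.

1. Lyse cold in PBS containing 2% Triton X-114 and clear briefly. Save some for native partitioning as a comparison.
2. **Denature before separating.** Combine 120 µL each of lysate and 6 M guanidine hydrochloride for 45 minutes at room temperature. Otherwise, anchored aggregates can remain aqueous and look anchorless.
3. Add 150 µL of 2% and 1,000 µL of 0.1% Triton X-114 in PBS. Warm (37°C, 10 minutes) and spin unchilled (21,000 × g, 10 minutes) to collect the protein in detergent.
4. **Remove all the aqueous layer.** Its roughly 0.5 M guanidine can block digestion. Add 550 µL of 0.1% buffer and chill until clear, reaching about 0.04 M.
5. Incubate with and without 8 U phosphatidylinositol-specific phospholipase C for 2.5 hours at room temperature, since partitioning alone cannot identify an anchor.
6. Separate, precipitate with carrier BSA, and blot equal proportions. Score detergent-phase loss, because cleaved protein binds PVDF poorly.
7. Reprobe for an endogenous anchored protein, since this qualitative procedure has had little validation. If it fails to shift, wash again and check the enzyme.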